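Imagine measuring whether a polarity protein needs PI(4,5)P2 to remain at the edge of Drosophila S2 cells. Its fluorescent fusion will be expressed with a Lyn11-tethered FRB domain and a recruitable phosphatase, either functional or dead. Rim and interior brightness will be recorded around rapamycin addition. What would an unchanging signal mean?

Start with mean rim intensity M and cytosolic intensity C, which give L = 100 × M/(M + C). Let the protein alone score P, and let the tether multiply that by k. Recording then begins at kP.

If rapamycin leaves a fraction r of that score, the normalized result is rkP/kP, or simply r. The factor k has vanished. The dead-enzyme group cannot recover it, because that group also starts at kP.

For at least one protein in COS-7 cells, k is below one. Its value in fly cells is not established, so measure it. Image untreated cells with and without the tether, keeping expression, total DNA and timing alike, and divide the first L by the second. Image free EGFP to locate the floor.

With k near one and L well above the floor, an unchanging signal indicates retention over minutes, provided the lipid was depleted. With k below one, withhold judgment and deplete constitutively without the tether. Compare active 5-phosphatase IV at 14 hours with inactive enzyme and protein alone, verifying in separate S2 wells that a PI(4,5)P2 reporter departs and a phosphatidylserine reporter stays.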